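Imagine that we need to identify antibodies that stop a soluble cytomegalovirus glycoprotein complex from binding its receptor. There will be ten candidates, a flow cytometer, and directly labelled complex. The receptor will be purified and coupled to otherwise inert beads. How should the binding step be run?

Cross-reacting detection antibodies, a common concern, are irrelevant because the label is direct. A less obvious question is whether presence will be mistaken for function, as when stained nerve branches in ageing flies look healthy despite failing synapses. That error requires a way to give the signal without completing the task. Whole cytomegalovirus on cold cells probably has one in heparan sulfate tethering, which would explain how an inhibitor can spare binding on ice yet reduce it at 37°C.

These beads offer no such tether, so specific signal already means receptor binding. The ordinary cold assay is suitable. Preincubate a subsaturating amount of complex with each antibody, add beads for an hour on ice, wash and read fluorescence. Subtract the background from uncoated beads and compare with an irrelevant antibody.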